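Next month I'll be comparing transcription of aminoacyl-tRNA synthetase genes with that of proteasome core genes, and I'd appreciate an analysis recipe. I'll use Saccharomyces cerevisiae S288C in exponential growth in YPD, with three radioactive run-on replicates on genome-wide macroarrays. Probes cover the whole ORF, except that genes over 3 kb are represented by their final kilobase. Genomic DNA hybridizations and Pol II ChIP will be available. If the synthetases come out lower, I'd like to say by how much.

The usual approach is to normalize to genomic DNA, level the step where the probe design changes and treat what remains as transcription. Its flaw is that run-on signal on these arrays still declines with ORF length, more steeply than the slight decline in Pol II ChIP. Synthetase genes are generally much longer than proteasome core genes, so this trend pushes your comparison in exactly the direction you mention.

Work with all the genes on the array, and extract your two groups at the end.

First, divide each spot's run-on intensity by its genomic DNA intensity on that filter, and average the three replicates.

Second, transform run-on and ChIP to log2 and then to z-scores. Record the mean M and standard deviation S of the log2 run-on values.

Third, make one table for whole-ORF probes and another for final-kilobase probes, so that no curve is smoothed across the change in design.

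Fourth, in each table fit lowess curves against ORF length, starting at a 20% span. Call the run-on curve f and the ChIP curve g.

Fifth, remove the excess trend. For a gene with length L and run-on score z, calculate z′ = z − [f(L) − g(L)]. Expect this to raise the longer synthetase genes relative to the short proteasome genes.

Sixth, return to signal units by calculating 2^(S × z′ + M).

The cause of the excess slope is unsettled. Polymerases moving downstream during labeling would skew label toward 3′ ends. Alternatively, a larger share of arrested polymerases on long genes would make part of the slope real, and the corrected synthetase values would then be too high.

For your comparison, take the median corrected value in each group and report the synthetase-to-proteasome ratio, stating that it is adjusted to the Pol II ChIP length trend.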